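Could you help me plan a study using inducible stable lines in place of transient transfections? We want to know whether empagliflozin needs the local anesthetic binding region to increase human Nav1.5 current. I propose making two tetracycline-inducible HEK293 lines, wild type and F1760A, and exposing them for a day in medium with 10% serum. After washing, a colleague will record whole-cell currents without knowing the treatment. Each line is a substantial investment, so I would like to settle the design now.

The usual approach is to let F1760A stand for the whole region, but its reputation comes from acute block, and it can mislead you about slow enhancement. In HEK-derived cells, it still gains current after a day of mexiletine and washout. With empagliflozin, it leaves an uncertain, possibly partial response. Y1767A removes the response to both drugs, so that is the line your plan most needs.

1. Build wild-type, Y1767A and F1760A lines in the same parental background.
2. On each independent occasion, split one induced culture of each line between empagliflozin and vehicle, keeping induction identical.
3. Incubate for 24 hours and wash out. A total concentration of 10 µM works in tsA201 cells with 10% serum. Serum binds some of the drug, so keep it constant.
4. Have your colleague use 15 mM external sodium and a holding potential of −146 mV, corrected for junction potential. Collect complete current–voltage curves, since shifted activation can mask a small increase at one voltage, and divide peak current by capacitance.
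5. Establish that your inducible wild type responds, as you cannot assume that it will in a new expression system. If it fails, change the preparation or dose before interpreting either mutant.
6. Test the construct-by-treatment interaction, nesting cells within the cultures you split. Finding significance in one line and not in another does not show that they differ. Report intervals too, especially for F1760A.
7. Check the mutants' surface expression and gating for other explanations of a lost response.

The mutant pattern is known at only one empagliflozin concentration, and its cause is unsettled. The drug may bind Y1767 and act as a chaperone, or the mutation may stop current from rising despite bound drug. Even normal expression and gating would not prove binding.

Commission the Y1767A line now. If its response is smaller than wild type's, report that the effect depends on Y1767, whatever F1760A does.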